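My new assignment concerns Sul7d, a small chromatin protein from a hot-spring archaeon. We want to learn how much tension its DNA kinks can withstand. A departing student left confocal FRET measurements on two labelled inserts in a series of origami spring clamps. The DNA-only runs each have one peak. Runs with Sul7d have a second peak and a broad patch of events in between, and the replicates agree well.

Ordinarily one would count everything outside the DNA-only peak as kinked. That assumes the protein can change the histogram only by bending DNA, whereas protein and origami together can produce intermediate FRET that is absent on free DNA. Good replicates would simply repeat it.

I will begin by taking the origami away. Both labelled inserts need measuring as bare duplexes, with and without Sul7d, alongside their clamped versions. Buffer, concentrations and burst filters must match. Those duplex runs tell me where unkinked and kinked molecules belong. A modest kink might itself sit at mid-range efficiency, so I cannot reject events just for lying there.

Then I will sever the spring for a tension-free carrier and follow the patch across forces, both inserts and a second bending protein. To qualify as carrier background it has to be lacking on the duplexes and present throughout the protein-containing origami series, even without tension. If the duplexes have it, or it varies systematically with force or added factors, I will leave it unconstrained. Altered dye behaviour, a real intermediate and switching on the burst timescale or faster would all need examining.

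If it qualifies, DNA-only runs take a single Gaussian, and protein runs take two assigned Gaussians and a middle one with a set area. I will read that area from normalised runs where the flanking peaks are best resolved. Two Gaussians alone could be distorted by the patch, while an unconstrained third could steal from the kinked population.

From the assigned areas I get f = A_bent/(A_bent + A_unbent). The ordinary count would overshoot by m(1 − f) for a background fraction m, making the kinks look too tolerant of force.

Last, I will examine residuals across the series and repeat the analysis over a credible range of areas. I will report the extra component with its controls, as background of unknown origin whose size I established for this construct.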